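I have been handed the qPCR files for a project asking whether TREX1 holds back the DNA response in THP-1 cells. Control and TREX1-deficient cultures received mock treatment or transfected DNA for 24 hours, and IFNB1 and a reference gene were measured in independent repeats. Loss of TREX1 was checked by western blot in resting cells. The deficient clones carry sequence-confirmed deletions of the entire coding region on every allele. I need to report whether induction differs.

I should go ahead with the ordinary comparison of IFNB1 induction. A check in resting cells can mislead when silencing depends on shRNA, because the gene is intact and stimulation may restore its transcript before harvest. That would call for measuring the target in the stimulated RNA. These clones have no TREX1 coding sequence left, so the protein cannot return.

I will calculate ΔCq as IFNB1 Cq minus reference Cq, test the genotype-by-treatment interaction, and report the difference in induction with its confidence interval. The existing validation is sufficient.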